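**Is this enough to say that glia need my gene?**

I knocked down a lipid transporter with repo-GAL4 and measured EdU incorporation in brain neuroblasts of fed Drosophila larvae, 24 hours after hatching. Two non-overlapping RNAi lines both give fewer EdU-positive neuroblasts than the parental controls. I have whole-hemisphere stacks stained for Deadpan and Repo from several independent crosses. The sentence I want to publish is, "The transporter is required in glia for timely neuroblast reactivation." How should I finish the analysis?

**Best answer**

The standard comparison against your controls is the right analysis, and your wording fits the design.

Extra work on a driver is needed when a conclusion names a glial subtype. For instance, moody-GAL4 is called subperineurial, yet in the brain at this age it also reaches almost half of neuropil glia. Someone using it would have to count labeled cells by subtype and then separate the populations before crediting either one. You used the general glial driver repo-GAL4, and your sentence says "in glia." It holds whichever subtype is responsible, so you can go straight ahead.

1. Confirm from your records that all genotypes shared the same hatching window, food and temperature. Reactivation depends on age and nutrition, and GAL4 activity varies with temperature.
2. Code the file names so that you score without knowing the genotype.
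3. Count the Deadpan-positive neuroblasts in each hemisphere and note which contain EdU. Treat the mushroom body and lateral neuroblasts, which do not enter quiescence, the same way in every sample.
4. Divide EdU-positive neuroblasts by all neuroblasts scored. If you imaged both hemispheres of a larva, combine them into one value, since they are not independent.
5. Compare each knockdown with the driver-only control and its own RNAi-only control. Plot the values for individual larvae, report the differences with confidence intervals, and check that the effect recurs across crosses.
6. Present the two RNAi lines separately. Their agreement makes it unlikely that silencing an unintended gene explains the result.

If both lines hold up, publish the sentence as written, and give the driver, age, diet and region alongside it.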